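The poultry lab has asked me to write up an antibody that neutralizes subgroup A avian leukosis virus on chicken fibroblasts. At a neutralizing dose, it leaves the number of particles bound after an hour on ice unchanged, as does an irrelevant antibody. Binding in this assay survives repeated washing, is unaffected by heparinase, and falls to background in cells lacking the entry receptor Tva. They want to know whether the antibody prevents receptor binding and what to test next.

I should first ask what the cold count represents. It can mislead when a virus attaches in stages, hanging on heparan sulfate in the cold and gripping its receptor firmly only when warm. An inhibitor of that second stage can look inactive on ice while substantially reducing the particles retained at 37°C. For such a virus, I would want warm counts and a separate penetration score.

Here, though, the signal withstands washing, needs Tva and does not depend on heparan sulfate. The assay is already measuring firm binding to the entry receptor, which is the step I was asked about. The ordinary reading holds, and I do not need a warm binding arm to answer them.

I'll report that the antibody does not measurably reduce Tva-dependent binding at a neutralizing dose, which points to a later step. Next I'll bind untreated virus on ice, wash, add antibody or the irrelevant control, warm the cells and measure infection. Continued neutralization would confirm that it can act on virus already bound to its receptor.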